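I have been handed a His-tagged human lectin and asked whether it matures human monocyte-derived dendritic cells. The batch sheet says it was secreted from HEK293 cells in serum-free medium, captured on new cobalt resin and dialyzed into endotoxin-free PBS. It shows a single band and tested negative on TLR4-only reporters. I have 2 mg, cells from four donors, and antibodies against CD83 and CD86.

The natural first move is to put a dose series straight onto the cells and compare it with buffer. Is there any reason to hold off?

There would be if this had come from a lipid IVA strain of E. coli such as ClearColi. Those preparations can pass a TLR4 test while carrying other stimulants, probably bacterial lipoproteins. In that case I would use polymyxin B resin and check the outcome on CD14-rich monocytic reporters.

But this lectin was secreted by HEK293 cells, so there was no bacterial host to contribute those molecules. The column was new, the buffer was clean, and the TLR4 result gives no hint of endotoxin picked up in handling. An extra resin step would risk protein for no expected benefit.

I will go ahead with the batch as supplied. Each donor's cells will get the lectin dilutions, matched buffer, and LPS as a positive control for maturation. I will gate on live cells, measure CD83 and CD86, and compare each dose with that donor's buffer wells.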